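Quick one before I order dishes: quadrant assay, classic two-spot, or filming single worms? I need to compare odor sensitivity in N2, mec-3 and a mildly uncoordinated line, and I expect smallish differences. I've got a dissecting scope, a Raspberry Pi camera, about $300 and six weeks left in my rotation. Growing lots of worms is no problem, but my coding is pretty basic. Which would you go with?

I'd go with the quadrant assay on 6 cm dishes. The short trip to the odor penalizes slow worms less, which matters for both your uncoordinated line and the rather sluggish mec-3. About 500 dishes should cover you and fit the budget.

Put 100 to 150 washed young adults in the center, with odor in two opposite quadrants and solvent in the others. Use 2 µl spots, mixed equally with 0.5 M azide, all about 2 cm out. After an hour, calculate odor minus control over all worms that left a 1 cm central circle. Record the fraction that stayed, too, as your check on movement.

Check whether mec-3 clumps after washing, as mec-4 does, since excluding the center won't correct for a late start on a fading gradient. If it does, give all strains the same wait to disperse, about 15 minutes, before spotting odor. Add azide separately about 5 minutes later, so it can't trap worms before there is any odor.

Spend week one finding three or four dilutions on the slope of N2's response, since saturating doses hide small differences. Then run three plates per strain and dose, plus solvent controls, on five or six days, scoring blind and treating days as replicates. Include one strong dose: a shifted curve with a normal maximum suggests altered sensitivity, while a lower maximum could just be locomotion.

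Two-spot is better if you need to match existing lab data. Filming separates speed from steering best, but building the analysis could eat your six weeks. Use the Pi to photograph plates for counting in Fiji, and film only if you need crawling speeds to interpret a difference.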